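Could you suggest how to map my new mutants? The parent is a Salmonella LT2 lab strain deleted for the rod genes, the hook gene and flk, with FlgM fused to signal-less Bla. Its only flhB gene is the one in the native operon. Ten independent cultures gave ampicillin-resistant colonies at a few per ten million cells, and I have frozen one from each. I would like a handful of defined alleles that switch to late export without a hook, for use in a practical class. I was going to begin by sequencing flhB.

Go ahead with flhB. This selection becomes misleading when a second expressed copy hides the common recessive flhB mutants. Survivors then drop to around one per billion cells, and rare secY alleles and export-pore defects make up much of what remains. Your parent has a single copy, so the common class is fully available, and your frequency fits it. There is no reason to organize the work around those rare classes.

1. Streak each isolate to single colonies and confirm resistance alongside the parent.
2. Amplify and sequence the whole of flhB, paying particular attention to the region encoding the cleaved C-terminal domain.
3. Move each distinct allele into a fresh parent using a marker linked to flhBAE, and check that resistance travels with it.
4. Measure the ampicillin minimum inhibitory concentration of each rebuilt strain.

For the class, choose the alleles that differ most clearly from the parent. If an occasional isolate has normal flhB, set it aside for ordinary linkage mapping.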